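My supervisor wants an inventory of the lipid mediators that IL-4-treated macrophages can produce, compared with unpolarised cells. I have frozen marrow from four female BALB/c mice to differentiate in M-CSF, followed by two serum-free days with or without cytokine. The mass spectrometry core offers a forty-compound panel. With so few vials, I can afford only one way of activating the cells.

I should use sterile-filtered Staphylococcus aureus-conditioned medium, adding 15 µL per 1.5 mL PBS with 1 mM calcium chloride (1% v/v) for 3 hours at 37 °C. An inventory needs strong COX and 5-, 12- and 15-LOX output, and my first instinct, 15 minutes of 2.5 µM A23187, may deliver far less in marrow-derived cells. Compounds they can make would then look absent. Since the evidence is limited and conflicting, my first vial will test whether every class increases over wells given 1% uninoculated broth.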